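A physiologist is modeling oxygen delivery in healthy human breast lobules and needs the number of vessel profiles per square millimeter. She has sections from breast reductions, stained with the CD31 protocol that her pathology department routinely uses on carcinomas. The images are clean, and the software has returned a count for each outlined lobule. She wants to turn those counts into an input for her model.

A vessel is counted only if its marker is detected. Let area A contain a CD36-only vessels, b CD31-only vessels, and c double-positive vessels. Their density is D = (a + b + c) / A.

CD31 reveals only b + c. Defining m = a / (a + b + c) gives an observed density of D(1 − m).

Carcinoma vessels generally display CD31 and little CD36, so m is small and the department's protocol works. In healthy lobules, most capillaries can display CD36 without detectable CD31 or von Willebrand factor. Then m exceeds one-half, and the model receives less than half the density it should.

Recovering D therefore requires measuring a. Stain both markers in separate channels on one section, thresholding against no-primary controls. Confirm that CD36-only profiles are vessels through laminin sheaths, single-file red cells, and connections to CD31-positive vessels. Discard adipocytes and plasma cells, merge pericytes with their capillaries, and count each vessel bearing either marker once.

Because m depends on the assay and laboratories disagree about this pattern, she should estimate it herself after titrating CD31 on lobular capillaries.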